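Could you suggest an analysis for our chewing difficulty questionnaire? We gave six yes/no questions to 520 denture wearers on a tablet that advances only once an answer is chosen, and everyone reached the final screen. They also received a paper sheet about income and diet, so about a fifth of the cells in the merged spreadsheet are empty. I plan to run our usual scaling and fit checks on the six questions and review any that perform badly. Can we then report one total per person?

Yes, provided the checks support it. Empty cells cause trouble in a Rasch analysis when they are scale answers and someone replaces them with the most probable response for that person and question. Those entries are too predictable, and can make a sound model fail its fit test even after refitting. Your tablet collected all six answers from everyone. The gaps belong to the background sheet, which does not enter this model, so the standard analysis applies.

1. Extract the six questions for all 520 people, including those who skipped parts of the paper sheet. Code each so that 1 means more trouble chewing.
2. Fit the Rasch model by marginal maximum likelihood. The probability of a 1 is 1/(1 + exp(δ − θ)), where θ is the person's level of trouble and δ is the question's location on that scale. Record the locations, their standard errors and the latent variance.
3. Run Q1 at the 5% level. It groups people by total score and compares each question's observed counts with those the model expects. Merge neighbouring groups if expected counts are very small.
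4. Calculate scalability H from the pairwise tables, along with person separation reliability. These show how consistently the questions order people and how well the scale distinguishes them. Six questions may fit well and still give modest reliability.
5. If Q1 rejects, find which questions contribute most and plot their observed and expected proportions by score group. Look for ambiguous wording or two questions asking nearly the same thing. Read the rejection as ordinary evidence of misfit, with the usual chance of a false alarm, and confirm any revision in new respondents.

If fit is acceptable and reliability is adequate for your purpose, report the simple total alongside these statistics. There is nothing to impute, and a complete-case check on the six questions would merely repeat the same analysis.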